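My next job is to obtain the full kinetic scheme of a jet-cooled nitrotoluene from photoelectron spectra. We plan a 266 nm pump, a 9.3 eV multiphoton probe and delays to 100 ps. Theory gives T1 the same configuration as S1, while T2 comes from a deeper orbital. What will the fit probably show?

One probe is being asked to recognise dissimilar targets, and success with some guarantees nothing about the others. A database search can find several virulence genes in a bacterium yet miss another, probably because its reference copy is too different.

T2 may be my overlooked gene. Its deep hole should survive ionization, giving a cation state that I may not reach. I suspect the fit will show T1 forming almost immediately, even if it takes picoseconds.

That result could mean that T2 is slow but undetectable. I'll calculate the energy from each state to its correlated cation, especially for this triplet without a low singlet twin. If 9.3 eV is marginal or insufficient, I'll seek an extreme-ultraviolet probe, and meanwhile look for the step by transient absorption in cyclohexane at 266 nm.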